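Will something that holds during preparation still hold during measurement? Cultured intestinal glands sit securely in their dish, yet can float away in a magnesium-free test buffer, probably because their adhesion proteins need the ion. With fewer cells left to assay, the percentage of hormone secreted looks too high.

Fly embryo tissue can be pinned to its surrounding membrane by laser. An anchor made slightly too deep holds at first, then yields when the tissue pulls, freeing a supposedly blocked movement. In both cases, the experiment challenges an attachment in a way that preparation never did.

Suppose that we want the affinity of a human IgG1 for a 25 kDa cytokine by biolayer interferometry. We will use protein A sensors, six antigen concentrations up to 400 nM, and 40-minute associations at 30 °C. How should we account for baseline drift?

Here too, a reversibly held layer meets something new just as recording starts, and anything that leaves is silently deducted from the result. The layer is the antibody, and its challenge is the cytokine. Loss would produce low, early plateaus and a misleading affinity.

The trigger could not be guessed from the analogies: some antibodies leave protein A faster once they bind antigen. A loaded reference in buffer misses this, however steady it looks. First dip equally loaded sensors into 400 nM cytokine, unrelated protein and buffer for up to two hours. If only the cytokine trace turns down faster than the reference, measure with antibody coupled covalently to amine-reactive sensors. Otherwise subtract the reference, confirming these long runs against covalent coupling.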